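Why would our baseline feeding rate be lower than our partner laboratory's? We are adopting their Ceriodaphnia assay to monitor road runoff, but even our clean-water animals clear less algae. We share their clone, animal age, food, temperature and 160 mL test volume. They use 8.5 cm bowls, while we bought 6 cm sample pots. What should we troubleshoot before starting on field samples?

Most people would check oxygen and rerun the algae-only blanks, but both can match while container shape changes feeding. Divide water depth by internal diameter: your pots give about 0.9 and their bowls about 0.3. In Daphnia and Moina, such an increase slows swimming and depresses clearance at the same volume.

Switch to 8.5 cm bowls holding 160 mL. Since applying this to Ceriodaphnia is an extrapolation, first run bowls alongside pots in clean water, using one batch of animals and about six grazed replicates and six blanks per shape, and see whether the gap closes.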